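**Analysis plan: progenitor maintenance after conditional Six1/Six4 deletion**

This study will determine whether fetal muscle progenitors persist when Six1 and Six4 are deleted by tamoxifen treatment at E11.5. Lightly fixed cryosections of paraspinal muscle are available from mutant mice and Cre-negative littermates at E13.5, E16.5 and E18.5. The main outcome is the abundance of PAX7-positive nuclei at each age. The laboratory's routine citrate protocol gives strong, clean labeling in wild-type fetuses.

**Assay qualification.** Counting will begin only after PAX7 detection has been demonstrated in mutant muscle. The deletion may reduce PAX7 within surviving cells, which would inflate apparent loss without affecting any littermate control.

Serial E13.5 mutant sections will receive one of three treatments before blocking. The first is pH 6 citrate for 15 minutes at 95°C, with 20 minutes of cooling. The second is acetone for 10 minutes at −20°C, with 10 minutes of air-drying. The third is both in that order. Each will have a no-primary control. We will compare them because support for acetone is qualitative and may not extend to this genotype. The treatment that best resolves specific mutant nuclei will be used throughout.

**Outcomes.** For each fetus, we will divide PAX7-positive nuclei by myosin-positive area. Intensity will be analyzed separately, within identically processed batches. MYOD and myogenin staining will help assess differentiation or marker loss.

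**Interpretation.** Zero counts will be recorded as nondetection unless the protocol finds mutant progenitors at another age or site and the independent markers also support absence.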